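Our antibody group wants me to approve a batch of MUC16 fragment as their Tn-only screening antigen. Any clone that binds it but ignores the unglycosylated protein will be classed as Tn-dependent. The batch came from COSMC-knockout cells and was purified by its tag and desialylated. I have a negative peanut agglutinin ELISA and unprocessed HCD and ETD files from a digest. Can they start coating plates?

Their classification holds only if Tn is the sole glycan, so I need to settle that first. These cells lost a chaperone but kept the gene for core 1 synthase. Minor core 1 could remain despite the ELISA, and an antibody recognizing it would be mislabeled. Searching only for Tn would never warn me.

I'll therefore search Hex1HexNAc1 (+365.1322 Da) together with HexNAc (+203.0794 Da), in any combination across all serines and threonines. Convincing hits should sit 162.0528 Da above the all-Tn peptide and yield m/z 366.140. ETD must separate core 1 beside Tn from the equally heavy galactosylated core 3, or I'll call the site ambiguous. I'll also inspect leftover hexose shifts and treat abundances as rough.

The evidence for residual core 1 is thin and inconsistent between labs, so these files have to decide. If I find none, I'll report it as undetected. If I find some, screening labels stay provisional. For an antigen that must lack core 1, I'll request production in a C1GALT1 knockout and verify that batch too.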